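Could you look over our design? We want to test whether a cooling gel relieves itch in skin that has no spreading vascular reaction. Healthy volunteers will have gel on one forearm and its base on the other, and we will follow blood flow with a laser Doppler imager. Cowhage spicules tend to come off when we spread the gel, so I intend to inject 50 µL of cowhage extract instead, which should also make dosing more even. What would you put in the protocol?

I would change the substance before anything else. Moving cowhage from spicules into a syringe changes the response: a patch of around a square centimetre becomes a flare some ten times larger, with more pain. The likely reason is that the liquid reaches deeper mechano-insensitive C-fibres, and recruiting even a minority of them seems enough. You would be testing your gel on the very reaction you meant to avoid.

Here is the plan I would submit for ethics approval.

First, have sterile β-alanine made up at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL in synthetic interstitial fluid, pH 7.4. Either can be injected to give itch without widespread flare. Do not dismiss BAM8-22 because it can release histamine, as at this dose you should see little beyond a small red spot. Avoid recipes meant for loading spicules, which are tenfold stronger for β-alanine and a hundredfold stronger for BAM8-22.

Second, pilot both on untreated skin, since cooling can itself alter perfusion. Give 50 µL intracutaneously at separate volar sites, waiting at least 10 minutes each time, and add vehicle and histamine controls.

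Third, image about 4.5 × 4.8 cm from a distance of 30 cm, beforehand and at 1.5 and 3.5 minutes. Take separate 0–10 scores for itch and pain every 10 seconds over 6 minutes.

Fourth, convert each scan to an area by multiplying the count of pixels above baseline noise by the pixel area, and use the larger of the two. Begin with roughly 1 cm² as your flare boundary, letting the controls show whether local reactions slightly overshoot it.

Finally, inspect any trial that spreads or whose itch never reaches 1, and take the more dependable agent into the gel comparison. These doses rest on modest evidence in healthy forearms, so repeat the validation if you raise them, change site or move to patients.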